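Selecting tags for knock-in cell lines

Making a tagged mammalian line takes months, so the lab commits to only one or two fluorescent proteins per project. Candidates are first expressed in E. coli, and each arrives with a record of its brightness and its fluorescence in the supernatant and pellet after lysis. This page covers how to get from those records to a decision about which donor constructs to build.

Find out how the cells were lysed before accepting any record. Bright protein may be aggregated, and sonication can disperse it so that it stays in the supernatant. A tag chosen on that basis may later clump in your cell line. Mark such records "extractable by sonication, solubility undetermined," and retest as follows.

1. **Prepare matched replicate pellets.** Use one growth temperature, maturation time and freezing history, since handling affects extraction. Include mEGFP, empty vector and, ideally, a known aggregator as references.
2. **Lyse with mild detergent alone.** Mix in 4 mL of B-PER per gram of wet cells without foaming, and rock for 15 minutes at room temperature. Leaving out sonication matters most, because it helps aggregates stay sedimentable. If nuclease is needed for viscosity, add it throughout.
3. **Separate the fractions.** Reserve some total lysate and spin the rest for 10 minutes at over 20,000 × g. Draw off the supernatant and take up the pellet in the same volume of B-PER, so that the signals compare directly.
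4. **Calculate extraction efficiency.** Use S/(S + P), where S and P are linear, background-subtracted supernatant and pellet readings. Their sum should approximate the total, or material has been lost or misread.
5. **Confirm lysis.** Low mEGFP extraction suggests unbroken cells, which mimic aggregation. Repeat the whole set with a freeze-thaw cycle.
6. **Run SDS-PAGE on both fractions.** Dark, misfolded protein is invisible to the plate reader.
7. **Check the approach locally.** It rests on working experience, other groups have had mixed outcomes, and the bias has no established size. Lyse a few divided cultures by each method. Provided that mEGFP extracts completely in both, a candidate that depends on sonication is suspect.
8. **Shortlist the best extractors.** Treat gaps below culture-to-culture variation as ties, because they may be noise.
9. **Test finalists before building donors.** Good extraction does not prove that a tag is monomeric. Use size-exclusion chromatography, preferably with light scattering, followed by the organized smooth endoplasmic reticulum assay and trial fusions in mammalian cells.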